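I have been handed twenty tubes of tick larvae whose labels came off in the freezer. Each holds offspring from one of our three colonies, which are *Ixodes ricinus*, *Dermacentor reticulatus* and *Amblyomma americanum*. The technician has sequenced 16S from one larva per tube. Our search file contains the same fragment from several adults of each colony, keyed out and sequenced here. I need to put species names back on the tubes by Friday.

A sequence match only passes along whatever name was attached to the reference. Even a perfect hit to a complete mitogenome can mislead if the source animal was misidentified or that region was misassembled, and nothing warns me if the true species has no record. With downloaded references, I would first check that the amplified region clustered with independently identified members of each species, and that all the plausible species were represented.

So where did my names come from? They came from adults identified by morphology in this laboratory, several per colony, and sequenced for this very fragment. Could a candidate be missing? Every tube came from one of those colonies, and all three are in the file. They also belong to different genera, which 16S separates easily. I have no unsupported label or absent species to worry about, so the best hit will do.

My plan is the ordinary one.

1. I will inspect the chromatograms, trim primers and poor ends, and confirm that the extraction and PCR blanks were negative.
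2. I will run BLAST for each read against our file.
3. I will check that the best alignment covers nearly the whole read. I expect it to be identical or almost identical to one colony and far from the other two.
4. If a trace is mixed or matches nothing closely, I will extract another larva from that tube and repeat the sequencing.
5. I will write the top hit's species on a freezer-proof label and log the reference, identity and coverage beside the new tube number.

There is no reason to build trees or order COI primers for this job. The sequences will not recover collection dates or batch numbers, so I will mark those as unknown in the inventory. I can start the searches this afternoon.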